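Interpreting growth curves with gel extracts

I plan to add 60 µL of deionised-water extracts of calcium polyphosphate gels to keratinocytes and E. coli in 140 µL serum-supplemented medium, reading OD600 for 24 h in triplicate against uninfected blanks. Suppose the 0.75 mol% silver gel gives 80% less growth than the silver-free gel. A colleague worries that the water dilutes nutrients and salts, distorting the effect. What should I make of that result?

Your colleague's concern starts from a real change, since the water dilutes the medium by 30%, to roughly 200 to 220 mOsm/kg. E. coli tolerates that easily, though keratinocytes will be somewhat stressed. Both extracts bring the same dilution, so it could create an 80% difference only through a strong interaction with silver. The modest drop in chloride and serum, which both bind silver, may increase potency a little, but that would still be silver's effect.

The extracts also carry calcium and polyphosphate, which can bind metals, shift pH or form a haze, while silver can precipitate as its chloride. The silver-free gel largely matches the first effects, and uninfected blanks containing the corresponding extract subtract the haze and keratinocyte background. Any remaining optical mismatch should be small beside an 80% loss of bacterial growth.

I would read your result as real inhibition of E. coli by the extract of the 0.75 mol% silver gel, and the dilution does not undermine it. Report it as 80% less growth by OD600 than the silver-free extract under these conditions. Claims about bacterial killing or keratinocyte safety would need colony counts or a viability assay, respectively.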